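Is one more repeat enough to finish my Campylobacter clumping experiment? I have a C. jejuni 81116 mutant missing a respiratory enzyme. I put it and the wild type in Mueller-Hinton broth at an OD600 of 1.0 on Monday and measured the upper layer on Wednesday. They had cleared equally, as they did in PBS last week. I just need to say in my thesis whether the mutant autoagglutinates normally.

Writing "normal" now could overlook a partial defect, and an identical repeat would have the same blind spots. Both of your media can hide reduced agglutination, and two days gives a slow strain time to catch up.

The main change is to put 0.002% Tween-20 in the broth, which takes 10 µL of 1% stock per 5 mL. Then make 24 hours your endpoint.

Keep your starting density, use overnight plate growth, and add an aflagellate control. Fill three glass tubes per strain with 5 mL each and take off the top 1 mL for your baseline OD600. Leave them untouched on the bench, then gently sample another 1 mL from the top on Tuesday and Wednesday. Work out 100 × (baseline − later reading) / baseline. A mutant that lags on Tuesday but matches on Wednesday probably agglutinates more slowly.

There is little evidence on how widely this works, so keep your original media alongside. If everything has cleared by Tuesday, read separate tubes earlier. Even with no difference, check by electron microscopy before calling the flagella normal.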